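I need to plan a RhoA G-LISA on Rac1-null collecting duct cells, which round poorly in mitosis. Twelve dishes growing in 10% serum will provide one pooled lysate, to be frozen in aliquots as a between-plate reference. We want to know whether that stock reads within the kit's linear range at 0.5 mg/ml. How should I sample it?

This pool will combine cells from every stage of the cycle, and combining can bury a change restricted to one part. Whole-cell assays likewise overlook Rho inhibition confined to the bottom membrane of vessel-lining cells. With Rac1-null cells, excess RhoA activity in G2 disappears into the asynchronous average, which is why explaining their division defect takes synchronized fractions.

But that only misleads someone who draws conclusions about a part from the whole. My question is about the stock itself. The G2 signal may well be diluted, and it will be equally diluted in every aliquot we use. The average is exactly the number I need.

I'll harvest the dishes unsynchronized, lyse quickly on ice, mix and freeze, then assay a thawed aliquot at 0.5 mg/ml.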